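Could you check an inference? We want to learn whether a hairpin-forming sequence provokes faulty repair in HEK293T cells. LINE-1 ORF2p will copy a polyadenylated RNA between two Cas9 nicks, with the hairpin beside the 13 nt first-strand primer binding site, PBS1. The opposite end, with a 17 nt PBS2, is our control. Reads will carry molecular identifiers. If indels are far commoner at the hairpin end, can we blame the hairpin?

PCR errors would be the obvious objection, but your identifiers let you filter most of them out.

The difficulty is that your test and control ends are made by different steps. If the enzyme can be lured to a wrong starting place during one step, that end will collect errors whatever you put beside it.

ORF2p has an affinity for poly(A) and tolerates mispaired primers, so first-strand synthesis seems often to begin on the tail. Your hairpin sits exactly where the resulting insertions land, and could take the blame while doing nothing.

Even without a hairpin, a 13 nt PBS1 can give about 50% indel-free reads against over 95% at PBS2. Reduce that background by making both sites about 30 nt. Roughly 80% clean is a reasonable hope, though loci differ, and efficiency should hold, as it does not at 50 nt. Then compare the hairpin with a scrambled sequence at the same PBS1 end, in independent experiments. Align faulty alleles to the entire RNA, and count those containing the stretch between PBS1 and the tail separately before attributing any excess to repair.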